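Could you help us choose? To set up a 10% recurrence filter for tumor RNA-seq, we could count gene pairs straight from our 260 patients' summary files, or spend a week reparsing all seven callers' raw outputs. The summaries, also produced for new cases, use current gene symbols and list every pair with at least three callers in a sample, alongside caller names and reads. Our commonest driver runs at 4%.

Counting from merged results makes me ask what it takes to get into them. Where one source's say-so is sufficient, the noisiest source dominates, and a single fusion caller can make a real driver appear frequent enough to discard.

That requires unsupported calls to enter the count, and yours can't. Every summary entry already has three callers behind it, and new cases meet the same standard. Reparsing would add only the weakly supported calls that you wouldn't want counted. Your cutoff also sits well clear of your commonest driver. Count from the summaries, once per patient, and apply the filter as planned.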